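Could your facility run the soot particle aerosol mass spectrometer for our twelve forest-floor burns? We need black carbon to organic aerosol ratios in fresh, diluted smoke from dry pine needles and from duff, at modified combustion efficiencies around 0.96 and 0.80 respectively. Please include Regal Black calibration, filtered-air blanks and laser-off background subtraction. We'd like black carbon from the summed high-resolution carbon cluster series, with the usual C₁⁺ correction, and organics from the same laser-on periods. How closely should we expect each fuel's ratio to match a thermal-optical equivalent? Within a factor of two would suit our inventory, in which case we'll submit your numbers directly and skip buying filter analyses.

Pine needles burning at an efficiency near 0.96 are mostly flaming and should produce real soot, for which Regal Black is a reasonable calibrant. Beam overlap, organic sensitivity and the conversion from organic carbon to organic mass all add uncertainty, but agreement within a factor of two is plausible. Duff at 0.80 is smouldering. It should produce abundant organic aerosol with almost no soot, so its ratio depends on a very small numerator.

That numerator could be badly wrong despite perfect calibration and blanks, because carbon cluster ions are not unique to black carbon. Organic material also yields small carbon ions, and strongly absorbing, low-volatility smoke material may heat or char in the laser and yield more. The usual C₁⁺ correction estimates that ion from C₃⁺, assuming the latter comes from soot, so any organic contribution to C₃⁺ is carried into the correction. For illustration, if true black carbon were 0.2 percent of organic mass, misassigning the equivalent of just 0.5 percent of the organics would inflate the ratio three and a half times.

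Your controls would not exclude this. Filtered air contains no smoke particles, and Regal Black lacks the relevant organic material. Laser-off subtraction can remove fragments generated at the heated vaporiser, but it cannot remove signal that appears only when the laser is on. The risk is therefore a reproducible duff ratio that is several times too high, by an amount we cannot predict. Thermal-optical analysis can also mistake charred organics for elemental carbon, but there is no reason for the two errors to match.

The runs are feasible, but we cannot promise a factor of two for duff, so please do not drop the filters entirely. Buy thermal-optical analyses of parallel quartz filters for the duff burns, and submit the needle ratios as mass spectrometer estimates with their uncertainty. If the duff results agree within twofold on the same organic mass basis, submit ours. Otherwise use the filter values, reported as upper limits wherever elemental carbon cannot be separated from char.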